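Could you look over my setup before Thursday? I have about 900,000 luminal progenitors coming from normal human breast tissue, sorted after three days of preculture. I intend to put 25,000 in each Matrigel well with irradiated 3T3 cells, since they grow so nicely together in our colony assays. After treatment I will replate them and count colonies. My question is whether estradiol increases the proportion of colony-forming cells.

Save the 3T3 cells for the colony plates. In gels they raise progenitor frequency unaided, so a roughly twofold hormone effect can shrink to almost nothing. Densely seeded progenitors can persist without them.

First assay your input's colony frequency. Seed 50,000 progenitors alone on 50 µL of phenol red-free, growth factor-reduced Matrigel per well of a 96-well plate. Allow seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract. Withdraw the extract, then give seven days of ethanol, 10 nM estradiol, 500 nM fulvestrant, or both compounds.

Dissociate, replate identically, and divide colonies by epithelial cells plated. Vehicle should stay near input, and fulvestrant should cancel the gain. Verify both, because experience varies between labs.

Give spare established gels 48 hours in phenol red-free medium with 5% charcoal-stripped serum, then 24 hours of estradiol or vehicle. Measure PGR, GREB1, H19 and ESR1 together, and consider sampling treatment day seven too. PGR usually rises, but unchanged PGR and TFF1 alone do not justify discarding a culture.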